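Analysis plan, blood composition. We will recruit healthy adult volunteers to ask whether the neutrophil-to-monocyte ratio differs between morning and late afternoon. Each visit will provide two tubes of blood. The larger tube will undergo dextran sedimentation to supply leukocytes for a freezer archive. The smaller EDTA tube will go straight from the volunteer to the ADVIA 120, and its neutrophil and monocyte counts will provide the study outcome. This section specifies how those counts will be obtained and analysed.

We will use the routine automated differential.

The choice depends on what happens to the cells before they are measured. Human neutrophils that have been through dextran sedimentation or Histopaque separation give a weaker peroxidase signal on the ADVIA 120, and some are counted as monocytes. A ratio taken from such a suspension would be too low, and would have to be obtained by microscopy instead. Here, however, dextran touches only the archive tube. The outcome comes from fresh, unprocessed blood from healthy people, whose cells have met neither isolation stress nor a change of medium.

The operator will mix each EDTA tube, run it promptly under the usual quality controls and handle any flags in the normal way. We will divide the reported neutrophil count by the reported monocyte count, take the logarithm and subtract each volunteer's morning value from their afternoon value. The mean difference and its confidence interval will be converted back to a fold change. The analyser's counts will enter this calculation as reported.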